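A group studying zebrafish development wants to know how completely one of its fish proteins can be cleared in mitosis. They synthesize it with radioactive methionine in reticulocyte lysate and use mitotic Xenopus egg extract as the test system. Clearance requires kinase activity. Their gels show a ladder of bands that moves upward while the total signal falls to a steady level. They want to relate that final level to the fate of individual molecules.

Suppose that each molecule passes through n vulnerable phosphorylation states before reaching a protected one. In each state it gains another phosphate at rate k or is destroyed at rate d. Ignoring phosphate removal, it survives each step with probability q = k/(k + d).

An unmodified molecule therefore escapes with probability q^n. One that has already passed m of those states escapes with probability q^(n − m), which is larger. The final level thus depends on the starting state, and lysate kinases can advance that state during translation. Direct addition would then understate clearance.

It follows that you should reset m to zero and compare. Incubate part of the translation with bead-bound alkaline phosphatase for 30 minutes at 37°C, titrated to give the fastest band. Remove the beads on a desalting spin column, since carried-over enzyme would alter the extract's phosphorylation balance. Desalt an untreated part too, and assay equal volumes in the same extract.

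For each, calculate R(t) = total signal in all bands at time t / total at time zero. Final untreated R minus final treated R estimates the bias. Support for this model comes from one protein, so the difference may be zero for yours, making treatment unnecessary.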